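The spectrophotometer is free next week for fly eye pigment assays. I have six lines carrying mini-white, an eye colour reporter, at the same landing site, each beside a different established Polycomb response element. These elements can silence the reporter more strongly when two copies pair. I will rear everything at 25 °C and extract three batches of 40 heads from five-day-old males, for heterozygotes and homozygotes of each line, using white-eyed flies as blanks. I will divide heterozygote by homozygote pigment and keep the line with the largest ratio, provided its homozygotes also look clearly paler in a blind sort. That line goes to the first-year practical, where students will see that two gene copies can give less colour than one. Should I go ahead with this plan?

A heterozygote to homozygote ratio above one means that two copies give less pigment than one, which is the reversal students need to see. All six lines carry a silencing element, so does it matter that we never measure the reporter alone? We would need that baseline to say how much silencing pairing causes, because a line could be partly silenced and still darken with a second copy. Such a line would be useless for this class, however, so overlooking it costs us nothing.

The division could produce a misleading winner if both genotypes are nearly white and the homozygotes read barely above the blank. Three batches will expose an unstable ratio, and two indistinguishable groups would fail the blind sort. Age, sex, temperature and insertion position also affect colour, but we are holding all four constant.

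We should go ahead next week as planned. The sort tests the very observation students will make, so a line that passes both steps is very likely to work when reared the same way for the class.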